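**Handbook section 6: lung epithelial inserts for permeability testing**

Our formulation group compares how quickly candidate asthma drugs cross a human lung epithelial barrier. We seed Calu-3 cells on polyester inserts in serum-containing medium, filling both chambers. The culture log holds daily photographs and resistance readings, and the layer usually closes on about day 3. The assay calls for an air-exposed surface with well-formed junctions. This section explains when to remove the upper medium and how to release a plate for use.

1. **Confirm the cell source.** Lifting at confluence is a problem in primary fetal alveolar cultures, whose HTII-280+ type II cells build up after closure and do so better under liquid. In small-molecule medium, those cultures get 7–14 days submerged before 7–14 days in air. Calu-3 is an established airway-type adenocarcinoma line with no such late population, so the ordinary schedule applies.
2. **Remove the apical medium once coverage is complete.** A closed sheet holds back the basal medium, and there is no additional cell type to wait for.
3. **Feed from below every two to three days.** The lower chamber is now the only source of nutrients. Aspirate any medium that seeps upward so that the surface stays exposed.
4. **Continue for about two weeks.** Junctions and the mucus layer take time to develop after the cells meet.
5. **Check the barrier before release.** Subtract the resistance of a blank insert, multiply by membrane area, and compare the result with the assay's acceptance limit. Confirm low Lucifer yellow passage too, because photographs can miss small leaks.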